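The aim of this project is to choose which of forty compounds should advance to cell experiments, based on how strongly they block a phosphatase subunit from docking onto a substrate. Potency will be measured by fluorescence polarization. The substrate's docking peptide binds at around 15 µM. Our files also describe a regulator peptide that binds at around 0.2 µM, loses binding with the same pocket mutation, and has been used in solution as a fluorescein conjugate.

The ranking will use the labeled regulator peptide as tracer. Labeled substrate might be insoluble, and would need so much protein that the strongest compounds would look similarly mediocre. We will verify the regulator tracer's solubility and Kd, then set protein to Kd plus half the tracer concentration. The substrate peptide will remain unlabeled and must displace the tracer toward its free polarization before any compound is scored. We will rank inhibition constants fitted to the full competitive equilibrium, and advance only compounds that also block substrate binding in a pull-down.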